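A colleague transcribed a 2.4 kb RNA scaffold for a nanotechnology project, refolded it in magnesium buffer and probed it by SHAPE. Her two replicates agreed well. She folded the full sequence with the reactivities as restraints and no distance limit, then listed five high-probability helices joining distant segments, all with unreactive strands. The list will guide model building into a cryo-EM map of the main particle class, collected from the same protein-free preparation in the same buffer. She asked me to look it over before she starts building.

Most people would begin with the SHAPE-directed fold and favor confident helices with unreactive strands, and here that is correct.

That approach falls short when the goal is to find pairings that matter for function. A contact that forms briefly, or only with a protein, may be open or paired elsewhere in refolded RNA. The restraints then count against it. In that setting, one also draws candidates from a fold without SHAPE and keeps them even when their strands are reactive.

Her map, however, shows the main population of the very preparation she probed, in the same buffer. She wants the dominant in vitro structure, which is what the reactivities describe. A helix that is open in most of those molecules does not belong in her model, so high reactivity is fair evidence against it. Reserving places for helices predicted by thermodynamics alone would only add poorly supported options.

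I told her to go ahead with her five helices and check their fit to the density as usual.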